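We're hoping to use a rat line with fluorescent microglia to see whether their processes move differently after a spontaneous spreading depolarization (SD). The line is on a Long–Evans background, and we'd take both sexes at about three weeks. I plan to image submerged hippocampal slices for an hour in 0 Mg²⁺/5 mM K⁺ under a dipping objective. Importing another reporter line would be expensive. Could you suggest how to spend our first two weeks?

Spend them finding out whether your rats produce SD at all. In this solution, juvenile male Sprague–Dawley slices commonly show seizure-like events yet little or no SD, even with flow on both sides. Juvenile C57BL/6 mouse slices give SD within an hour in about four cases out of five with that flow, and one in five with flow on top alone.

How Long–Evans or female rats behave is an open question. There are anecdotal grounds for thinking that the species difference is already present at three weeks, so I wouldn't rely on their age.

Get the loan of a dual-flow chamber and a few ordinary C57BL/6 mice matched in age to your rats. From several animals, cut roughly half a dozen 350 μm horizontal slices per species. Run rat and mouse in turn, with your solution at 32°C and 5–7 mL/min. Take an hour's DC recording from CA3 in each. Count a negative swing of a few millivolts with a slow return as SD, and repeated bursts on a nearly level baseline as seizure-like activity.

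No SD in either species means you should go over the perfusion, tissue viability and DC recording. SD in your rats means you can keep the line and size the imaging study from the rate you see.

If only the mice produce it, consider what you can give up. Were the microglial response to epileptiform activity enough, I'd first try the rats under dual flow with seizure-like events as the main outcome. Were triggered SD acceptable, I'd try focal potassium. A true interface chamber is another thing to try in rats, but it won't suit your dipping objective, and spontaneous SD there may be infrequent, with unconfirmed waits of two hours.

If the event must be spontaneous and the slice submerged, a mouse-only result settles it: pay for a C57BL/6 reporter mouse and image under dual flow.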